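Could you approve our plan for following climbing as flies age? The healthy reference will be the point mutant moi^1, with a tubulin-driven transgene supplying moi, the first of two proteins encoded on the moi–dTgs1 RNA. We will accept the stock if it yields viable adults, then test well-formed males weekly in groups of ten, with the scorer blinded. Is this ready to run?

I paused at the two products made from one RNA, of which you replace one. A change credited with a single defect often causes another through shared structure, and a coarse check misses it. Some ATG2A mutants sold on their failure to transfer lipids also tether membranes poorly, despite normal expression and location.

Your coarse check is survival, which can take less protein than normal behavior does. The second casualty is dTgs1, which falls by about half in moi^1, possibly because the RNA is less stable or less well translated. Flies given only moi live, but move less as larvae and sometimes fail to expand their wings. I suspect that they would also set a low climbing standard, hiding decline in other groups, though that needs testing.

Please use a tubulin-driven genomic fragment with both moi and dTgs1 intact. Compare dTgs1 in controls, mutants and rescued animals by replicated westerns, sampling before the mutants die. Record everyone's wings before picking well-formed males, since selection conceals incomplete rescue. Finally, validate climbing against wild type of the same background.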